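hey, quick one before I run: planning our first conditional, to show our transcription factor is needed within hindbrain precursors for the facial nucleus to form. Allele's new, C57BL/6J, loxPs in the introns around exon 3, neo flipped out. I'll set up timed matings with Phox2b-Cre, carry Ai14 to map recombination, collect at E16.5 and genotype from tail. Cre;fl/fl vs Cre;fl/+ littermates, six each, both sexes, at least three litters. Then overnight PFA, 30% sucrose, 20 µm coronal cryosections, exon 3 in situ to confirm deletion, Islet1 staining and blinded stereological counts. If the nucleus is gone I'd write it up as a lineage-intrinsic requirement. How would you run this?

Phox2b is expressed in the progenitors of facial branchiomotor neurons, so the driver suits the question, and Ai14 with the exon 3 in situ should expose poor recombination. Loss of Islet1 or stalled migration could mimic loss of the neurons, but tdTomato would reveal surviving cells along their route from rhombomere 4. Cre also acts in some peripheral ganglia, so the claim strictly concerns the Phox2b lineage, though those ganglia are an unlikely cause of a missing motor nucleus.

The larger gap is that the allele is untested. An intronic loxP site or residual FRT sequence can disturb splicing or an enhancer even after neo is removed. Every experimental embryo has two modified copies in all tissues, whereas every control retains a wild-type copy. If the floxed allele is a recessive hypomorph, the nucleus could fail because of reduced expression elsewhere, for example during early hindbrain patterning. The controls would look normal, the reporter would mark the right cells and the in situ would confirm deletion, yet the lineage-intrinsic conclusion could be wrong.

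Unnoticed germline recombination in a parent carrying both Cre and the floxed allele could similarly reduce gene dosage throughout the embryo. Routine tail PCR can score a floxed/deleted embryo as fl/fl, and Ai14 need not flag this if it comes from the other parent.

Most floxed alleles behave normally, so these risks are modest, but they bear directly on the claim. Run the study with two additions: count the nucleus in Cre-negative fl/fl littermates, which the cross should already produce, and include a deleted-allele PCR in the tail genotyping to exclude inherited deletions. If those littermates are normal and the nucleus is missing only in true Cre;fl/fl embryos, a requirement within the Phox2b lineage can be reported with good confidence.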